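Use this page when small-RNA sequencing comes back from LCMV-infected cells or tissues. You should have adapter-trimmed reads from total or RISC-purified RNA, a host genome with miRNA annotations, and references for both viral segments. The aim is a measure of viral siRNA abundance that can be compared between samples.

Many small RNAs in LCMV infection are viral 5′-end fragments with one non-templated G, apparently made largely without Dicer. Most are 20 nt long, but some reach siRNA size, and purifying RISC does not clear them.

1. Align 18–32-nt reads locally to host plus full-length virus, counting multimappers once. End-to-end mode drops overhanging reads or treats the G as a mismatch.
2. Permit three soft-clipped bases and count them toward length. Otherwise these fragments look one nucleotide too short.
3. Mark reads that begin at any segment end with the added G, which distinguishes them where size cannot. Look for a trailing C in reverse-strand records, and check whether the reference includes the base.
4. Preserve every other terminal read, because masking the ends would discard likely siRNAs.
5. Compute 1,000,000 × unmarked 21–23-nt viral reads ÷ host miRNA reads, then repeat with marked reads of that size added. Give both values, since exclusion is a precaution whose effect is not established.
6. Plot lengths by strand. Without a peak near 22 nt, the data support only the label "candidate siRNA-sized reads".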